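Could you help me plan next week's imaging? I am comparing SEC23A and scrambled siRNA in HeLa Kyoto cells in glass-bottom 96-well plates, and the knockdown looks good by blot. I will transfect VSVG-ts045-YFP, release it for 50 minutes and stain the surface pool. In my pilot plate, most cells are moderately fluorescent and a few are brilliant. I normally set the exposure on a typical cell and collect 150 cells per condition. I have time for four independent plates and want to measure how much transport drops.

Design the imaging around those brilliant cells. SEC23B probably keeps up in the moderate ones, so an overall average could look almost normal. As a loosely established guide, expect to lose a tenth of transport at modest loads and nearly a third at heavy loads.

1. Set exposures so that the brightest healthy cells remain unsaturated, and titrate the antibody so that staining is not limiting.
2. Collect at least 500 cargo-positive cells per condition per plate, including any without surface stain. That should give about 100 in the top fifth.
3. Decide now that each plate's control 80th percentile of total YFP defines high, your main comparison. Halve the remainder into low and medium, and use those boundaries for both siRNAs.
4. Calculate background-corrected surface/total per cell, then R = knockdown median/control median per class and plate.
5. Report 100 × (1 − R) for every class. Across plates, test log R and log R(high) − log R(low) against zero.

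If bright cells run short, image more fields before calling the result negative.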